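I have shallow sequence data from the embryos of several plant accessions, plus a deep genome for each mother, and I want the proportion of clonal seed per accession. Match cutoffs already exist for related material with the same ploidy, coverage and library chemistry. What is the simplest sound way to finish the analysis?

Most people would apply the existing cutoffs, but some genotypes mismatch themselves enough at low coverage to make clones look outcrossed, even under matching conditions. Put one to three replicates of each mother's DNA through the embryo workflow at embryo depth, since downsampling misses differences between libraries. Score them against her deep genotype and plot them by mother. Share fifth-percentile cutoffs where replicates agree, and calibrate low-scoring mothers separately. Embryos resembling their mother's replicates show no evidence of foreign alleles. Until she has replicates, leave any wholly failing family unclassified.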